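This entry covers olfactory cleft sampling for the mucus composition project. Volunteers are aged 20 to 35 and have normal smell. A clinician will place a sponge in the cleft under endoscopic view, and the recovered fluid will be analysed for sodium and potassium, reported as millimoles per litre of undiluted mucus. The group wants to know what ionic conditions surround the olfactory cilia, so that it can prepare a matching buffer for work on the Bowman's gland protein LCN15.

Sponge collection is a poor choice when the goal is LCN15 per unit total protein in volunteers like these, because a head-down saline lavage gives a ratio roughly ten times higher. This project measures concentrations in undiluted mucus. Saline would dilute the sample by an unknown amount and add sodium of its own, so the usual sponge procedure applies.

1. Confirm consent and ask about current colds, nosebleeds and nasal sprays. Illness, blood and recently applied liquids can all alter the fluid being measured.
2. Check each batch of sponges and tubes with a water blank and a salt solution of known composition. This shows whether the materials release or retain either ion.
3. Have the clinician place a dry sponge in the olfactory cleft under direct view. Wetting it first would dilute the mucus, and viewing it confirms the collection site.
4. Leave it for 10 minutes with the volunteer seated. A fixed time keeps collections comparable.
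5. Withdraw it gently and record any visible blood. Blood brings its own sodium and potassium, so stained samples are set aside.
6. Transfer the sponge at once to a capped tube with a perforated insert, and centrifuge it to recover the fluid. Add no elution buffer, because the sample must stay at its original strength.
7. Seal the fluid in a small tube, freeze it and store it at −80 °C. Evaporation from such small volumes would raise the apparent concentrations.
8. Measure both ions against suitable standards. If the instrument needs more volume, dilute a measured portion by a known factor and multiply the reading by that factor.
9. Report each volunteer's values in millimoles per litre, without dividing by protein, since the buffer recipe needs actual concentrations.

Proceed with cleft sponges as planned, and base the buffer on the median sodium and potassium values.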